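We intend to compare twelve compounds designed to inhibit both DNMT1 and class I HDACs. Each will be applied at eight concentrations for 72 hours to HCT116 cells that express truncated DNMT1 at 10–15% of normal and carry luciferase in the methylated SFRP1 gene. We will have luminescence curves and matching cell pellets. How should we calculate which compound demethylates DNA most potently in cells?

The HDAC-inhibiting half of these molecules can activate this reporter unaided. In this hypomorph, class I HDAC inhibition can give roughly tenfold or more signal with methylation intact, although methylated genes in parental cells respond moderately at most.

Light reports transcription, which depends on promoter methylation, m, and histone state, h. At concentration c, the fold activation is therefore:

F(c) = S(m(c), h(c)) / S(m(0), h(0)).

Here S is the light output and zero denotes vehicle. Even when m(c) equals m(0), a change in h can raise F. One reading cannot determine two unknowns, so a luminescence EC50 cannot be converted into demethylating potency.

It follows that m needs its own measurement. Bisulfite-sequence the SFRP1 promoter from the pellets, take m as methylated CpG calls divided by all CpG calls, and calculate the fractional loss:

D(c) = 1 − m(c)/m(0).

To see how much histone-directed drugs achieve alone, compare expression in your line and parental cells after 72 hours with vehicle, 300 nM mocetinostat, 1 µM tazemetostat or 200 nM decitabine. Then rank the twelve compounds by the concentration needed to reach the same D.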